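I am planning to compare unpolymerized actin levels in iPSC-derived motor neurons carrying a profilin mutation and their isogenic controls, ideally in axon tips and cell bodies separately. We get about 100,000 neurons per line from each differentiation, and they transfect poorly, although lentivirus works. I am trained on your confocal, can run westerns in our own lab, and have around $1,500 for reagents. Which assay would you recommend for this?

I'd use confocal imaging of fluorescent DNase I for G-actin alongside phalloidin for F-actin. It separates tips from cell bodies, needs no transfection, and should cost under $1,000.

1. Plate about 10,000 neurons per well in glass-bottom 96-well plates, and image while tips are still separate.
2. Fix in warm 4% methanol-free formaldehyde with 4% sucrose for 15 minutes, permeabilize in 0.1% Triton for 5 minutes, and block in BSA.
3. Stain for 30 minutes with 0.3 µM Alexa 488 DNase I and about 150 nM far-red phalloidin. For a thickness reference, load a fixable red CellTracker dye before fixing.
4. Collect stacks with identical settings across lines, excluding nuclei because DNase I binds DNA. Report G-actin relative to both phalloidin and the reference.
5. Measure about 30 neurons per line in each of at least three differentiations, treating differentiations as your replicates.

Pilot it with jasplakinolide (100 nM, 30 minutes), which should lower DNase I signal. Ignore phalloidin in those wells, since the two compete.

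DNase I also labels filament pointed ends and mitochondria, so organelle-rich regions may read high. Before fixing one sister well per line, extract soluble actin for 3 to 5 minutes with 1% Triton in cytoskeleton-stabilizing buffer. Report the fraction of DNase I signal remaining in tips and cell bodies separately.

If staining is unconvincing, try the JLA20 actin antibody. Lentiviral GFP-actin with FRAP is the better follow-up for live mobility, although the tag can perturb assembly. I'd skip G/F fractionation westerns unless you want a whole-culture check, since they use many cells and lose the spatial information.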